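In mouse N13 microglia exposed to soluble amyloid β for 24 hours, cytosolic cytochrome c misses a difference in release between lines. Wild-type cells lose more from their mitochondria than a variant low in the P2X7 receptor, yet have slightly less in their cytosol. Measuring only the cytosol can therefore hide a difference of roughly a third, or even rank the lines backwards.

Much more cytochrome c also pellets from the wild-type medium. Export in shed microvesicles is the likely explanation, although it isn't established that this accounts for the whole gap or that P2X7 controls it. Wild-type cells could instead be more injured, leaking protein and shedding mitochondrial debris that pellets at the same speed.

Either way, compare lines by what their mitochondria lose, which reveals the difference that the cytosol misses.

First, plate 10^6 cells per 10 cm dish, with untreated controls for each line. After 24 hours of treatment, measure cytochrome c in the mitochondrial and cytosolic fractions.

Second, compare the mitochondrial losses. A reasonable calculation to try is percentage loss, 100 × (1 − treated/untreated), normalised to a marker such as VDAC, provided treatment leaves that marker unchanged. The loss may not equal true release, since degradation or reduced synthesis could contribute.

Third, if you want to see cytochrome c outside the cells, treat parallel wells of 5 × 10^5 cells. Clear their medium at 800 × g for 10 minutes, then spin the supernatant at 10,000 × g at 4°C, trying 30 minutes to start. Lyse the pellet, add 1 µg of carbonic anhydrase as a loading standard, and blot. This is workable but only semiquantitative.

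To rely on the cytosol alone or work in another system, check the balance first. Measure both cell fractions at equal cell equivalents, with and without treatment, in replicate dishes. If cytosolic gain matches mitochondrial loss in every line, with scatter well below the difference you care about, keep the cytosolic readout. Otherwise, use mitochondrial loss. A shortfall shows that the cytosol misses protein, but not whether export, injury or degradation is responsible.

The mismatch is known for this one pair of lines. It isn't established for primary, knockout or human microglia, other cell types, other stimuli or shorter exposures. Within wild-type N13 cells, the cytosol still shows release by amyloid β and its prevention by nimodipine. Supernatant versus pellet also remains adequate for isolated mitochondria.

If you only need to know whether a treatment triggers release within one line, a clear rise in cytosol free of mitochondrial contamination is enough, although a flat signal doesn't exclude release. If you need to know which line releases more, measure mitochondrial loss.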